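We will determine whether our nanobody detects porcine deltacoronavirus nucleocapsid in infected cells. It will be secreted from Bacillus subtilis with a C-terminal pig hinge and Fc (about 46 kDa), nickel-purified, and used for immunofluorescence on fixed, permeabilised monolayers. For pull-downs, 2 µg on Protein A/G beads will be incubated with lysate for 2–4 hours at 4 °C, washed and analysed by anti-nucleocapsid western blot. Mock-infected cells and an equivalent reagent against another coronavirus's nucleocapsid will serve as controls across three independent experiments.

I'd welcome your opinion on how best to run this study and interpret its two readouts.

The nanobody supplies specificity, while the pig Fc dimerises it, binds Protein A/G and provides a handle for anti-pig secondary antibodies. Immunofluorescence tests recognition of fixed antigen in cells, and the pull-down tests capture from solution.

The design is sound. Titrate the reagent, use the control fusion at the same concentration, and image everything at identical settings. Specific staining should be mainly cytoplasmic and confined to infected cells. For pull-downs, use equal amounts of lysate and run input alongside the eluates.

The reduced 46 kDa fusion will run fairly near nucleocapsid, at roughly 40 kDa, and could be picked up by the blotting secondary. Your mock pull-down contains the same amount of fusion, so it will identify any such band. A cross-adsorbed secondary and a well-resolved gel should keep the two distinct.

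Infection-specific staining and nucleocapsid recovery, both absent with the control reagent across three experiments, would establish detection. If only one assay works, the likely explanation is that fixation or lysis alters epitope accessibility.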